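A hasty reader takes raised fluorescence anisotropy as proof that a probe has bound its target and is tumbling more slowly. Yet DNA and RNA in a cell extract raise the reading with no target present, probably by making the liquid more viscous.

Microbiome users face something similar when they estimate antibody targeting by sequencing coated and uncoated bacteria. The result can track the gap in raw read counts between the fractions, even after equal subsampling, possibly because shallow libraries lose more rare sequences during cleanup.

In each assay, a property of the sample passes for the biology of interest. Please check your requests for this, as in the following example.

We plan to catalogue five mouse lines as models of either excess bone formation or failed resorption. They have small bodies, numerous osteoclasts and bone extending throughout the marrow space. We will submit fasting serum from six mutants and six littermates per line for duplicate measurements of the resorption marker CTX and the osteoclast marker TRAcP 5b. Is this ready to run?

This request compares animals that differ in how much tissue contributes to the signal. A larger source can give a larger reading while each part of it does less. Here the counterpart of nucleic acid content or read imbalance is probably an expanded bone surface crowded with osteoclasts. The analogies cannot give the size of the error, but CTX can reach roughly two and a half times normal despite almost inactive cells. A resorption failure could enter your catalogue as a formation model.

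Unlike read depth, osteoclast number cannot be reliably recovered from your submission. The mutation may also hinder TRAP secretion, so CTX divided by TRAcP 5b is only supporting evidence.

Please add a direct assay for each line. With the marrow filled, use spleens from both genotypes. Culture one million cells per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, for seven days on mineral and longer on bone. If resorbed area per osteoclast is clearly deficient, enter the line as resorption-defective regardless of our serum report.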